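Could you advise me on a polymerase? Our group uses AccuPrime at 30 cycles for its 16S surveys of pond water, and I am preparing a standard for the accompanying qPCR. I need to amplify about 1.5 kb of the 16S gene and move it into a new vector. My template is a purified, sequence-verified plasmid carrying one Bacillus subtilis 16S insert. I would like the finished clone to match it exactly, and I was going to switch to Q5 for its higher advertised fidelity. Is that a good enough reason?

Yes, use Q5. Fidelity is a poor guide when you amplify a mixture of related genes, as in your pond surveys, because unfinished strands can prime on other species' templates and form chimeras at a rate that fidelity does not predict. Your template, however, is one verified insert. An unfinished strand can only resume on an identical copy, which restores the same sequence. Wrong bases are your main concern, and those are what fidelity describes.

1. Design primers for the ends of the insert, adding whatever overlaps or restriction sites the new vector needs. Q5 leaves blunt ends, so TA cloning would require a separate A-tailing step.
2. Get the annealing temperature from the manufacturer's calculator, since your AccuPrime setting may not suit Q5.
3. Set up a 50 µL reaction with 25 µL of 2× Q5 master mix, 0.5 µM of each primer and about 1 ng of plasmid. Include a no-template control.
4. Denature at 98 °C for 30 seconds. Run 25 cycles of 10 seconds at 98 °C, 20 seconds of annealing and 45 seconds at 72 °C, then finish with two minutes at 72 °C.
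5. Check on a gel for one band of the expected size and an empty control lane.
6. Digest with DpnI to remove the parent plasmid, provided it came from an ordinary dam-positive cloning strain, and purify the product.
7. Join the product to the vector, transform, and screen a few colonies for the insert.
8. Sequence the whole insert and both junctions in two or three positive clones, and keep one that matches exactly.

You do not need to compare enzymes on a mock community for this job. Most clones with a full-length insert should be correct, and sequencing will reveal any that are not.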